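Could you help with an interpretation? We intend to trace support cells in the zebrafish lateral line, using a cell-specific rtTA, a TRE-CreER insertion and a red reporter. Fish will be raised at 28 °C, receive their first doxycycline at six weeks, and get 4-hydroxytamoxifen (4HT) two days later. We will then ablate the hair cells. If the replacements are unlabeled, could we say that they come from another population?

Your inference rests on a promoter working on demand after weeks of development in the off state. Inducible promoters can lose that ability while idle, probably because they are epigenetically silenced.

If your TRE does so, support cells will make little CreER and stay unmarked. Their offspring will be unmarked too, and you would credit the wrong population with regeneration.

I can only suspect this in fish. The precedent is mouse retina with rtTA and TRE-CreER at Rosa26, where sparse labeling requires doxycycline from embryonic days 2–4, although 4HT comes at days 10–12. A late start isn't rescued by more 4HT. Those dates won't transfer to your animals, but the need for early activation might.

Split a clutch, starting doxycycline in half as soon as the rtTA is expressed and in half at six weeks. Give both identical 4HT, and keep doxycycline-only siblings to reveal premature recombination. Count labeled support cells before ablation. Lost inducibility should show as poorer labeling in the late group. If it does, use the early start, and interpret unlabeled hair cells only where the support cells were well marked.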